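A lake ecologist would naturally assume that adding BES, an inhibitor of methanogenic microbes, removes just their share of methane production. Yet in oxygenated water BES can also stimulate methane release, possibly from photosynthetic bacteria. Subtracting the treated rate then makes methanogens look less important than they are.

Binding assays can err the other way. Excess unlabelled antibody fragment should displace a labelled fragment only from its receptor. If the labelled version carries a cell-penetrating peptide, binding can drop even on receptor-negative cells, inflating the estimate. Both calculations assign everything a blocker changes to one target.

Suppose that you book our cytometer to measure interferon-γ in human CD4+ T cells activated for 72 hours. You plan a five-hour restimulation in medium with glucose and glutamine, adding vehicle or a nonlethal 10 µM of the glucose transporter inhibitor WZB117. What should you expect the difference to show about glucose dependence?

WZB117 is your blocker, glucose use its intended target, and respiration the other process within reach. Because respiration can support T cell function, any error should resemble the binding case and overstate glucose dependence. The effect on cytokines itself is untested.

Expect that 10 µM may impair respiration while leaving some glycolysis running. WZB117 can lower oxygen consumption from 1 µM, probably off-target, yet abolish glycolysis only near 100 µM. Results differ between labs, so book our flux analyser first. Test 1 to 100 µM in glucose-free medium with glutamine, follow oxygen consumption for 25 minutes, then add glucose to 1 g/L and measure acidification. Accept only a dose that strongly inhibits glycolysis while sparing respiration and viability. There may be none, in which case use glucose withdrawal and add-back.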